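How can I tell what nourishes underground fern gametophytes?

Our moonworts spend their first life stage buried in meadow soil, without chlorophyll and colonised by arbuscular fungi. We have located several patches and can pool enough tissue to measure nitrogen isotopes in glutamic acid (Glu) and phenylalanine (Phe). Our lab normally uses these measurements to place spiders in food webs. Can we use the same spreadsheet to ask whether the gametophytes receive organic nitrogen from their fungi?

Your spreadsheet assumes that Phe passes from food to consumer nearly unchanged. Plants that live on fungi break that assumption: their Phe can end up around 10–20‰ heavier than the partner's, whereas Glu stays near its already elevated fungal value. With both raised, their difference resembles that of an ordinary plant. You need to follow the two compounds individually.

In the field, set out several quadrats of about 2 × 2 m and gather gametophytes and several autotrophic species from each. These local references are indispensable. Keep developmental stage consistent and dissect out uncolonised tissue where possible, because hyphae contribute their own amino acids.

For every quadrat, work out:

εGlu = gametophyte Glu − mean autotroph Glu

εPhe = gametophyte Phe − mean autotroph Phe

Next, subtract fungal Glu from gametophyte Glu, and fungal Phe from gametophyte Phe. Pure fungus is best, but arbuscular hyphae are hard to collect, so densely colonised roots may have to serve as a crude proxy. The last resort is to add 6.5‰ to autotroph Glu and take 0.7‰ from autotroph Phe. That merely reuses your references and cannot corroborate them.

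Look for two things together: both ε values should be positive well beyond reference scatter, and the step up from the fungus should be larger for Phe. Arbuscular partnerships suggest ε values a little under 10‰, with no fixed cutoff and no need for εPhe to be higher. An ε near zero leaves uptake unsupported, though inorganic nitrogen could be masking it.

As checks, any measured fungus should give about 2–3 in (Glu − Phe + 8.4)/7.6 + 1, and your conclusion should be compared with bulk δ13C, δ15N and nitrogen content.

Evidence for this approach is sparse, and applying it to gametophytes is an extrapolation, so confirm transfer with a tracer. It cannot tell you about carbon or how dependent they are.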